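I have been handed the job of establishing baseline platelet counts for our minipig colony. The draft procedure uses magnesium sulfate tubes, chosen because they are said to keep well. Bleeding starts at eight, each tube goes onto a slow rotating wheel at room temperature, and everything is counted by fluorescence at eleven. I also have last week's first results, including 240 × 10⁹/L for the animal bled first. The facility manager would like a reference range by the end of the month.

I need to take the wheel out of the procedure and stand the tubes upright, inverting them only at collection and before counting. Magnesium sulfate keeps human platelet counts steady at rest, but three hours of gentle rotation loses about a third through clumping. Citrate fares about as badly. EDTA barely changes, so I would prefer it if these animals' platelets do not clump in it.

Using measured count / (1 − fractional loss), last week's 240 might have been 240 / 0.67, or about 360. That borrows a thinly supported human figure, so I will keep the measured value on record, exclude it from the range and resample.

To learn what minipig blood does, I will count paired resting and rotated tubes in duplicate immediately, at 15 minutes and then hourly. For each, I will calculate 100 × (later − baseline) / baseline. I will accept a tested holding time only if the confidence interval for the typical change fits within ±4.5%. Until then, I will count each tube promptly.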